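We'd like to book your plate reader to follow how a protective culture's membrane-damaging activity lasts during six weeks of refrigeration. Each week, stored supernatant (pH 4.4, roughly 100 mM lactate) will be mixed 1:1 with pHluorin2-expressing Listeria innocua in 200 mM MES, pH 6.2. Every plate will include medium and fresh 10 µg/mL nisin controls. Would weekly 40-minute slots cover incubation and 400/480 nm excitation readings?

Instrument drift is what users normally ask about, and your controls on each plate take care of it.

Before booking, consider that your samples come in a harsher liquid than those controls. Substances riding along with a sample can impair an assay while its standards perform perfectly. In Nanopore sequencing, for instance, adding more DNA extract can worsen a library, reportedly because one kit's elution buffer inhibits the preparation.

For you, sour broth reaching the sensor could make active material seem spent. It could also make spent material seem active, since this particular reporter can err both ways, and either would give the wrong shelf life. Acidic, lactate-rich supernatant can dim pHluorin2 and remove its two excitation peaks even with your MES, although the mechanism is unsettled.

Please allow bench time before each visit to bring that week's aliquot to pH 6.2 with NaOH. After the 30-minute incubation, we'll excite at 400, 440 and 480 nm and collect at 520 nm. Use a ratio only if the 440 nm reading is below the mean of the other two. Book 90 minutes, so that you can check the pH of any failing wells and repeat them that day.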